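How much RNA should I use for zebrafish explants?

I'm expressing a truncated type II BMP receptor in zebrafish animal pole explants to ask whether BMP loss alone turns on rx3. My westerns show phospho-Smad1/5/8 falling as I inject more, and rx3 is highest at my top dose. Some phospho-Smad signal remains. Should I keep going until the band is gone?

Measure phospho-Smad2 first. In frog caps, this construct can inhibit Activin/Nodal before BMP is fully blocked, and that combination promotes retina. Reports are mixed, so check it in fish.

Dilute the RNA serially and blot both phospho-Smads, normalizing to loading and then to uninjected explants. Take the strongest BMP suppression that keeps phospho-Smad2 within control variation. If nothing passes, change reagents or report dual inhibition.

Also compare rx3 and retina formation with and without Activin/Nodal inhibition, because sustained double blockade can instead repress eye-field genes in adherent human embryonic stem cells.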